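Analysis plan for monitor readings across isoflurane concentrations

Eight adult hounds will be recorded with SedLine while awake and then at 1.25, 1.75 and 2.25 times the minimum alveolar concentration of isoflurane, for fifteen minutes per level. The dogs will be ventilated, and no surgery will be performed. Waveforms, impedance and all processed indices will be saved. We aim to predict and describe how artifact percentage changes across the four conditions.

The highest concentration will probably suppress the EEG heavily, which SedLine sometimes reports as artifact without movement. We expect moderate artifact awake and almost none during continuous anesthetic EEG. At peak suppression, the average may stay below awake values, as with propofol, although with sevoflurane it can far exceed them. This contrast is unexplained and rests on little evidence. Low artifact will therefore never be taken to exclude suppression. Before assigning depth or rejecting any epoch, we will examine each dog's raw trace, suppression ratio and muscle activity, retaining flat, motionless stretches with acceptable impedance.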